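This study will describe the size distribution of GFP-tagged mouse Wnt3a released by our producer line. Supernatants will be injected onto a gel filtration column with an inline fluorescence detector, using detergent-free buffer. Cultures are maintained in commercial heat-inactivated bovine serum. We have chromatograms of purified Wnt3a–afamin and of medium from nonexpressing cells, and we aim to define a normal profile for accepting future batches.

We will not require a dominant afamin peak. Serum treated at 56 °C forms that complex poorly, whichever instrument measures it, so we expect mostly large, early-eluting assemblies. Even intact serum leaves about half in large forms.

We will culture with unheated, heated, and heated plus afamin portions of one lot, then compare blank-subtracted peak areas. Acceptance ranges will be specific to serum treatment. Because columns may retain or dilute assemblies, we will check recovery. Early fractions appear likely to remain active, so we will measure their reporter activity per unit fluorescence before rejecting any batch.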